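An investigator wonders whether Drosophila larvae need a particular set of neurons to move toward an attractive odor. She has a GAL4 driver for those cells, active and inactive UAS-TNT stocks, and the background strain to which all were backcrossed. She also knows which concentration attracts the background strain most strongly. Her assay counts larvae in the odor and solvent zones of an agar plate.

First find a dose at which larvae carrying active TNT without a driver respond normally.

**Question 1. Why does this come first, and how is it done?**

The active strain can apparently reduce attraction on its own, even at a dose that saturates the wild-type response. Comparing it only with inactive TNT could then inflate or invent a role for the neurons. Leaky expression and insertion effects are possible but unproven causes. Inactive TNT cannot mimic leaked active protein, backcrossing keeps the insertion, and larvae that crawl well may still sense odors poorly.

She should cross each TNT stock to both the driver and the background strain. She pilots the three unsilenced genotypes over several concentrations and fixes the lowest that attracts them all robustly and similarly, before testing silenced larvae. If the controls behave normally at her original dose, she can keep it.

**Question 2. How should she collect and analyze the counts?**

She runs the four genotypes together, with about 20 plates of 50 larvae apiece. Each plate gives an index of (O − S)/(O + S), where O and S are the odor and solvent counts. She fits a two-way ANOVA on driver presence and TNT form. Post-hoc tests must separate silenced larvae from both driver with inactive TNT and active TNT alone. She reports (driver with active − driver with inactive) − (active alone − inactive alone), with a confidence interval. If active TNT lowers attraction equally with and without the driver, no role has been shown.

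**Question 3. What confirms a positive result, and how far does it extend?**

An unrelated driver with active TNT should leave attraction intact. Where possible, she should add evidence without TNT, such as a receptor mutant. Her conclusion covers only the tested concentration, since equally attractive doses may use different pathways. Evidence for the strain effect rests on one odorant and assay, so each new stock or odor needs its own pilot.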